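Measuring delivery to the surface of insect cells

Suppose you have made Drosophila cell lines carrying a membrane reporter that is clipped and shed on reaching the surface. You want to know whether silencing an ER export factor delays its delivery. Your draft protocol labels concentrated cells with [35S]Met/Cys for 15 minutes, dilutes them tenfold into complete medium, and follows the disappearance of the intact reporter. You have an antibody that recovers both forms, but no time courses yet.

Include cycloheximide from the start of the chase unless a pilot shows that dilution alone ends labeling. Any reporter labeled after time zero replaces molecules that have left, and your starting reference is too small. Delivery then appears slow. An extra fifth of label would add roughly a quarter to the time needed to fall to half the starting signal.

In some procyclic trypanosome RNAi lines, incorporation persists for up to half an hour after dilution. The evidence is limited and may not extend to insect cells, so test your own lines.

1. Chase silenced and control cells with and without the drug, collecting at 0, 5, 10, 20 and 30 minutes. Try 10–100 µg/mL final to find the lowest dose that halts incorporation.
2. Immunoprecipitate cells and medium, and add the intact and shed signals. A sustained climb means labeling continues, while a drop suggests degradation or poor recovery.
3. Keep the drug if the untreated total climbs, and omit it if that total is level. Apply the same choice to both cultures.
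4. For the main experiment, have the drug already in the prewarmed medium. End the pulse with nine volumes, mix, and chill the first sample at once. Collect for about four hours, adjusting to your reporter's speed.
5. Fit the intact fraction from three biological replicates to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. This half-time covers ER exit, delivery and cleavage together, and is imprecise if it exceeds the chase.

Dropping early samples or scaling to the peak is a poor substitute, because reporter is already moving during those minutes. Since blocking translation may itself affect trafficking, also compare the late decay rates with and without the drug.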